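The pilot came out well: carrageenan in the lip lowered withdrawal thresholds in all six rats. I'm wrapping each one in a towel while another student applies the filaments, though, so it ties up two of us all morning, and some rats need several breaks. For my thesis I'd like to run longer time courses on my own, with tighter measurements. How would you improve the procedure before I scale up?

I'd replace the towel with a small wire-mesh enclosure or a ventilated holder that leaves the lip accessible. That frees your helper and reduces restraint stress, which shifts thresholds.

1. Habituate rats for 15 to 20 minutes daily for three to five days, then take two baselines.
2. Use the up-down method at one lip site, leaving about 30 seconds between touches.
3. Inject under brief isoflurane, staggering rats by 15 minutes, and test at 1, 3, 6 and 24 hours, with home cage rests between.
4. Include saline controls, have someone code the syringes, and film responses, since swelling can unblind you.

Repeat a small pilot first, because baselines will change. If rats keep dodging the filament, an operant orofacial test is hands-free but needs a week or two of training. Alternatively, train them for about 12 days to rear and eat biscuit from your fingers, exposing the lower lip. This needs approved overnight fasting and filaments up to 40 g, as thresholds run high. Check that soreness or fullness doesn't stop them eating.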